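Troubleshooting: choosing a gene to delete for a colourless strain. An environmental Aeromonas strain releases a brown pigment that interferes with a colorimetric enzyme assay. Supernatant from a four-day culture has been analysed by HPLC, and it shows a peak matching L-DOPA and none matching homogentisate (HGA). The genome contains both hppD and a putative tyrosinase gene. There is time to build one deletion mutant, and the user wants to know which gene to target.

Do not choose the gene from this chromatogram. Free HGA can be almost gone about half a day after browning starts, probably because it oxidizes quickly while its products go on polymerizing. A four-day sample can therefore miss the real precursor. L-DOPA also occurs in unpigmented Aeromonas, so that peak does not justify deleting the tyrosinase gene.

1. Regrow the strain and find when browning begins, by eye or from the absorbance of filtered supernatant at 400 nm.
2. Collect at that first colour, without waiting for it to deepen. This step matters most. If possible, also sample on either side at intervals of 12 h or less, since a sample taken too early can miss HGA as well.
3. Remove cells at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and store at −20°C.
4. Dilute threefold in 10 mM acetic acid and pass through a 0.45 µm filter.
5. Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). Elute at 1 mL/min with 90% 10 mM acetic acid and 10% methanol.
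6. Monitor HGA at 290 nm and L-DOPA at 260–280 nm against your own standards. Confirm peaks by spiking or by negative-ion electrospray mass spectrometry, at m/z 167 and 196 respectively.
7. If HGA appears around onset, delete hppD, which encodes the enzyme that forms it. Check that both HGA and colour vanish and that complementation restores both, sampling the complemented strain at its own onset.

If closely spaced samples around onset all lack HGA, the other pathway deserves more attention, although L-DOPA alone still does not prove it. The timing evidence comes mainly from one high-yielding strain, so let your own time course settle the matter before you begin cloning.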